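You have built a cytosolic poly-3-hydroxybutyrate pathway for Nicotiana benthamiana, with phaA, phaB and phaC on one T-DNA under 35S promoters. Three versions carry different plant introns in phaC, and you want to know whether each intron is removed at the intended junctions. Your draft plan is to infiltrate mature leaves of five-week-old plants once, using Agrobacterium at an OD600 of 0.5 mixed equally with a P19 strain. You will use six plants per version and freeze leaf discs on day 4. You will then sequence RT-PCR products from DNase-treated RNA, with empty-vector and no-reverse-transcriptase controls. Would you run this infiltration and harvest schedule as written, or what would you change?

The readout is a junction sequence, so the demand on the tissue is small. Fifty milligrams of leaf should yield several micrograms of RNA, enough for several reverse transcriptions, and a 35S transcript protected by P19 should be abundant in it. Splicing takes minutes, whereas expression builds over two to three days and normally stays high for several more. By day 4, mature message should make up most of the phaC pool.

The pathway itself could shorten that window, because PhaA and PhaB draw on the cytosolic acetyl-CoA and acetoacetyl-CoA needed for lipid elongation and isoprenoids. That drain matters most in growing tissue over weeks. These leaves are already expanded and will have active enzymes for only two or three days, with little polymer expected. Even moderate stress would be more likely to reduce RNA yield than to relocate a splice junction, so it gives me no reason to harvest earlier.

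Equal mixing puts each strain at about OD600 0.25, or 0.5 if that figure is the final density. Both are comfortable doses for five-week-old plants. Expression may vary severalfold between leaves, but that changes the amount of template without changing its sequence, and six plants per version are ample to show reproducibility.

Bacterial nucleic acid is the other plausible source of confusion. Plasmid copies could be numerous, but DNase and the no-reverse-transcriptase control address them, while the empty vector exposes endogenous products. Leaky bacterial transcription could contribute some unspliced RNA, which would matter for a precise estimate of splicing efficiency. However, Agrobacterium cannot remove a spliceosomal intron, so it cannot produce the exon junction you are testing for.

I would run the infiltration and day 4 harvest as written. I am confident that this schedule, with your existing controls, will show whether each intron is removed at the intended junctions.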